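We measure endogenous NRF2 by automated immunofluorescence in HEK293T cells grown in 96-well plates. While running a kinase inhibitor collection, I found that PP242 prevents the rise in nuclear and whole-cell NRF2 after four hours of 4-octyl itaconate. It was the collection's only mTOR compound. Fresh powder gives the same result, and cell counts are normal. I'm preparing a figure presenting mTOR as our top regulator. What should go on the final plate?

Put Torin1 on it. Fresh powder confirms the compound's effect, but assigning that effect to mTOR takes an independent inhibitor. PP242 can prevent NRF2 accumulation in your cell line without Torin1, rapamycin or starvation doing so, despite NRF2's brief lifetime. A microscope cannot distinguish drug targets any better than a blot can.

Lay out vehicle, dose series of PP242 and Torin1 (spanning 250 nM), rapamycin at 20–100 nM, and wells deprived of serum and amino acids. Include activated and unactivated wells for each. Blot sister cultures for phospho-S6K and phospho-4E-BP1, and compare PP242 with Torin1 where those markers are equally suppressed.

For every condition, subtract mean background-corrected NRF2 per cell without activator from that with it. Test these differences against vehicle's, using independent plates as replicates.

Should Torin1 reproduce the block, pursue mTOR genetically. Should PP242 remain alone, label the hit as probably off-target. This pattern comes from limited blot evidence, and experience differs between laboratories, so let your own plates determine the figure's title.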